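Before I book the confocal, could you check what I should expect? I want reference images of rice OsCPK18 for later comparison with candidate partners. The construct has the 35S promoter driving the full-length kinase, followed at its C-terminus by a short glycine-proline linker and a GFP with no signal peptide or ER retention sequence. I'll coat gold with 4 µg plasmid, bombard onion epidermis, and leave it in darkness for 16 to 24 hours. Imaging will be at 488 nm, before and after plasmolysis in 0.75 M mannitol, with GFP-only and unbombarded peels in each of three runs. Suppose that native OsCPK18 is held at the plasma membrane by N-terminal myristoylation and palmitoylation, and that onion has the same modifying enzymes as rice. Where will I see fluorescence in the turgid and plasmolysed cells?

I'll start with what the anchor needs. Myristoylation requires a free N-terminal glycine, exposed when the initiator methionine is removed, and palmitoylation follows on nearby cysteines. Your GFP is at the opposite end, so with the same enzymes present in onion, both modifications should proceed.

Could GFP itself dictate the location? It would need a targeting signal strong enough to override two lipid anchors, and this one has no signal peptide or ER retention sequence. Alone, it simply diffuses through the cytoplasm and nucleus, so I don't expect it to redirect the kinase.

I also wonder whether the vacuole, pressing the cytoplasm into a thin rim, could make soluble protein look membrane-bound. An outline alone would be ambiguous, but soluble protein also fills the transvacuolar strands and the cytoplasm around the nucleus, which your GFP-only peels will show. Very bright cells may have some internal fusion signal, so I'd take reference images from moderate expressers.

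In turgid transformed cells, I expect a thin, sharp fluorescent outline at the plasma membrane, pressed against the wall, with little signal in the nucleus or strands. In 0.75 M mannitol, that outline should withdraw with the shrinking protoplast, leaving the wall dark, possibly with fine fluorescent Hechtian strands stretching back to it. GFP alone should remain nuclear and cytoplasmic in both conditions, and unbombarded peels should show only faint autofluorescence.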